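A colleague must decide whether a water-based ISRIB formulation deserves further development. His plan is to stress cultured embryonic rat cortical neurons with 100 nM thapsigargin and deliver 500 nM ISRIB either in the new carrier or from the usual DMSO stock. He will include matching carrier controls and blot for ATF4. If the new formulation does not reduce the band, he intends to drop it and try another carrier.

An ATF4 blot is the natural first test of delivery, but here it could eliminate a good formulation. At these doses, ISRIB leaves ATF4 induction in these neurons essentially in place while partly relieving the block on protein synthesis. Both preparations could deliver the drug and both look useless.

He should keep the blot and add sister wells for translation, covering unstressed, stressed, and stressed plus ISRIB conditions for each carrier. He could treat for five hours, apply 50 µM homopropargylglycine in methionine-free medium for 30 minutes, and quantify the click-detected signal neuron by neuron. Simply replacing the blot with neuronal ATF4 staining would not solve the problem, since that signal falls only slightly.

Experience with this response is mixed across labs, so the DMSO arm should serve as his check on which outputs ISRIB moves in his cultures. If the new formulation restores translation comparably to that arm, and the empty carrier does not, he should keep developing it.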